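How can a measurement change when its supposed subject has not? In dental plaque, DNA from a sister species can be mistaken for that of a gum bacterium. The sister lacks certain virulence genes and is better represented in ancient samples, so the bacterium seems to have acquired them recently.

Likewise, a DNA replication origin's strength is often read at one site on a peak of newly made DNA. A deletion that brings this site closer to the origin's key motifs can raise the signal without a matching rise in strength. In both cases, what is sampled has shifted.

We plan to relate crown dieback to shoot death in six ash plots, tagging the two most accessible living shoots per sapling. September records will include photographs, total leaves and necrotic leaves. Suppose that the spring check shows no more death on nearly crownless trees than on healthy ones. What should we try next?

Accessibility may select different things at the two ends of the comparison, and such a shift can cancel a real trend.

| | Compared | What shifts |
|---|---|---|
| Plaque | Periods | Species recovered |
| Origin | Constructs | Position measured |
| Ash | Crown classes | Shoot type tagged |

Nearly crownless saplings often offer collar sprouts, which could hide the losses on their branches. Adding more trees would repeat the bias.

The direction has to be learned from ash itself. Limited observations indicate that very vigorous shoots can suffer much less necrosis and death, and the reason is unknown. Identify shoot origins from the photographs, then plot both outcomes against origin and leaf count within plots. Separate shoots with more than 20 leaves, check that cutoff against your data, and refit. If too few ordinary shoots remain, tag two branch terminals per sapling next season.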